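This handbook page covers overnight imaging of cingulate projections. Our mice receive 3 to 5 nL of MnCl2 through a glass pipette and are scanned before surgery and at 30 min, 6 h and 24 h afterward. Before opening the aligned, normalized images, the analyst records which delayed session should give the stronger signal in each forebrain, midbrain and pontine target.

A deposit this small nearly vanishes within a day, so continuing supply governs the late signal.

1. Divide path length by 5 mm/h. If arrival comes well before 6 h, disregard distance, which can give the wrong direction.
2. Record 6 h for direct targets, even the locus coeruleus, because their source is emptying.
3. Record 24 h for the nearer globus pallidus and substantia nigra, because the loaded striatum may keep supplying them.
4. Confirm source fading and compare each region with its 30 min intensity, because these expectations rest on limited evidence.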